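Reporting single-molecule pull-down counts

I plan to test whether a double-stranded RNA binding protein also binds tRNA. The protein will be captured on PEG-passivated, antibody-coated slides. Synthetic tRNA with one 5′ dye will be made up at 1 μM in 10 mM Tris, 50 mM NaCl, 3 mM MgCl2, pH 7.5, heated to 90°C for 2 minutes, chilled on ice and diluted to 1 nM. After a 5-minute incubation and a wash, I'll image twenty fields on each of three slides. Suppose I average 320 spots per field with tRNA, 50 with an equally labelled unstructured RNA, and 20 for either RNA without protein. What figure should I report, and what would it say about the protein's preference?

The tRNA is heated and snap-cooled with magnesium present, which raises the question of whether strands could pair with each other and be captured as clumps. To explain your counts, such species would have to supply much of the bound RNA. Pairing between strands is favoured by high RNA concentration, high salt and slow cooling. At 1 μM in 50 mM NaCl, chilled on ice, each strand's own stems close in roughly milliseconds or less, well before it is likely to pair with a partner. The thousandfold dilution then makes later association even less likely. This is an ordinary refolding procedure, and it is reasonable to treat the spots as individual tRNAs.

Subtract the no-protein background from each count. That gives 320 − 20 = 300 specific spots per field for tRNA and 50 − 20 = 30 for the unstructured RNA, a tenfold difference. The raw ratio of 6.4 understates it because background makes up 40% of the smaller count. Average the twenty fields within each slide and give the mean and standard deviation across slides, with n = 3.

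Report about tenfold more tRNA bound than unstructured RNA at 1 nM, alongside the counts of 300 and 30. This compares RNA retained after washing, so it should not be quoted as a ratio of dissociation constants. It shows that the protein binds tRNA and clearly prefers it to the unstructured RNA under these conditions.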